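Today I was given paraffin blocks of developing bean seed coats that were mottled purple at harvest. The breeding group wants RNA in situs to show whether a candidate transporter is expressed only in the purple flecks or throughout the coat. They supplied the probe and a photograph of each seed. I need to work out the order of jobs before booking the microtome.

Finding individual flecks from whole-seed photographs will be unreliable, so I should look before dewaxing. Snapdragon petals can keep their pigment pattern in wax and lose it during subsequent processing. That is only a qualitative observation, and beans may differ, so I will inspect an unstained trial section.

If the flecks are sharp, I will photograph every section still in wax, check the images, hybridize and rephotograph. Aligning by anatomy will let me compare colour and transcript in the same cells. Otherwise, I will need fresh photographs with traceable landmarks.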